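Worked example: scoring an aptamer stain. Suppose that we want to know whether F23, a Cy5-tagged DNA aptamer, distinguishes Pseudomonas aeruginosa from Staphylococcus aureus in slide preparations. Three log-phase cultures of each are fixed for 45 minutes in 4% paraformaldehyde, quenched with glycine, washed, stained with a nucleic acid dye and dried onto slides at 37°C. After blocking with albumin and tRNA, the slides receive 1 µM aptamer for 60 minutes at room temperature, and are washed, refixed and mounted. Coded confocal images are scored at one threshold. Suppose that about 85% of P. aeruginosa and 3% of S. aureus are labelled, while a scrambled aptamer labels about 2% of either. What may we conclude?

Let's follow a bacterium from culture to count. We fix it, which crosslinks surface proteins and may open its envelope, then quench the leftover aldehyde so that it cannot trap the probe. Could fixation create a binding site, or let DNA into P. aeruginosa more readily than through the thick wall of S. aureus? It could, but simple entry and trapping would also light up the scrambled probe. To explain 85% labelling, that effect would have to be enormous, and the scramble gives only 2% in both species. A sequence-dependent site exposed by fixation remains possible, but it would still distinguish the species on fixed slides, which is what we asked.

Next we wash, dry and block, and some cells are left in the tube or float off the glass. Our denominator is the dye-stained cells that remain, so general loss changes the number counted without changing the fraction labelled. To manufacture this gap, we would have to lose nearly all of a large aptamer-binding population of S. aureus while keeping its non-binding neighbours, and nothing here suggests such sorting.

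Now we follow the aptamer. It can bind its target, stick nonspecifically, be degraded or leave in the wash, and refixation helps hold what remains. Could free Cy5 or sticky DNA end up being counted as binding? The scramble carries the label through the same steps, so its 2% shows that this route is small. Finally, one threshold turns brightness into a count. Some unlabelled P. aeruginosa may therefore just be dim, and 85% need not be the fraction carrying the target.

We may conclude that F23 distinguishes these P. aeruginosa from these S. aureus in fixed slide preparations, in a sequence-dependent way. It labels about 85% of the former, while the 3% for S. aureus is essentially background. Performance on live cells or other strains is a separate question.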